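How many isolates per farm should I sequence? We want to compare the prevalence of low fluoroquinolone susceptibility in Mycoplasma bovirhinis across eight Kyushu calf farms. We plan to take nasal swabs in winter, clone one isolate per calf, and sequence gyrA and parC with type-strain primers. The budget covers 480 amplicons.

Before dividing the budget, notice that you are surveying a varied population with a tool built from one member. Versions unlike that reference can go undetected, however large the sample. Database screens of Yersinia enterocolitica can miss the gene ail in every carrier, probably because the stored version is too different.

Your primers have a known gap of this sort. Most Japanese isolates surveyed carry a divergent homolog, parC′, and roughly half of the mutants are altered only there, usually with a clean wild-type parC read. Your prevalences would run low, and a farm dominated by such strains could wrongly rank best.

Budget for three separate amplicons per isolate: gyrA, parC and parC′. That allows 20 isolates per farm, or 18 with a reserve for controls and repeats, enough to reveal only large differences. Count an isolate as predicted low susceptibility when a GyrA Ser83 change accompanies a Ser80 change in either homolog.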